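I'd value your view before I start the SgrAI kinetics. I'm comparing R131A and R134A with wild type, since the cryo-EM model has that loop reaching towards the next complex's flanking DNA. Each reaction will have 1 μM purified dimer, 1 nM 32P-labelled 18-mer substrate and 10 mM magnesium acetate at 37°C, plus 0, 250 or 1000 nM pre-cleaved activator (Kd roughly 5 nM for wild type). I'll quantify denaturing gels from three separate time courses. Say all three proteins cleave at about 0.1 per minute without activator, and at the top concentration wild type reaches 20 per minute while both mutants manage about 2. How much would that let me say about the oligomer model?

Your numbers would mean roughly 200-fold activation for wild type and 20-fold for the mutants. The matching basal rates argue against misfolding or a damaged active site, so the question is which part of activation has suffered.

Removing an arginine could weaken binding to the activator itself, leaving fewer complexes to assemble and mimicking a broken contact between neighbours. However, 1 μM enzyme and 1 μM activator are both about 200 times the wild-type Kd. With simple one-to-one binding, occupancy is about 93% for wild type, 80% after a tenfold loss of affinity and still 50% after a hundredfold loss. Dropping it to 10% would take a Kd near 8 μM, over a thousandfold weaker. Cooperative assembly could amplify a smaller drop, but your 250 nM reaction calibrates that: if wild type there beats the mutants at 1000 nM, poor occupancy alone would require a loss of several hundredfold. That is unlikely for a single substitution in a loop pointing away from its own recognition site, especially when the mutants still cleave normally at baseline and respond to activator.

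The other limit is timing, since 20 per minute means a half-life of about two seconds. Hand sampling would make that rate approximate, but could hardly confuse it with the mutants' half-life of about 20 seconds.

You could therefore say that R131 and R134 each contribute about tenfold to activated cleavage at this concentration while being dispensable for basal cleavage. That is good functional support for the oligomer model's predicted contact with neighbouring flanking DNA, and the residual activation fits an interface that is weakened but still forms. The rates would not establish the oligomer's size, or distinguish reduced assembly from poorer activation once assembled. I would run the experiment as planned.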